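A modeller would naturally assume that shuffling a trained neural network's connection strengths removes only its learned wiring. But shuffling can also leave busy neurons short of inhibition, probably destabilising activity. Performance collapses, although a random network with the right overall balance can do nearly as well as the trained one.

An enzymologist likewise expects a serine-to-alanine swap to remove only a phosphorylation site. At one position in phospholipase D1, it reportedly kills resting activity too, for reasons unknown. Both controls do extra damage, which gets charged to the feature under test.

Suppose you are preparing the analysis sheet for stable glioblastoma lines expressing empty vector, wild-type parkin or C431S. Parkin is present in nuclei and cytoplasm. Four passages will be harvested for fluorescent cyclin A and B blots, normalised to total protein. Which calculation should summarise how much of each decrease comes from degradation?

Any formula built on C431S inherits the shuffle's flaw. Along with ligase activity, this mutant loses normal repression of cyclin transcripts, so even a wholly transcriptional decrease could score as 100% degradation. Base the analysis on relocating the intact enzyme.

1. Fuse a nuclear export signal (NES) to parkin's N terminus, and confirm nuclear depletion by imaging and fractionation.
2. Titrate wild type (WT) to the fusion's abundance, and include empty vector (EV).
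3. Check that the fusion no longer lowers either mRNA.
4. Calculate R = (EV − NES)/(EV − WT) from the bands. Values near zero support repression, unless degradation is nuclear. Intermediate values may reflect both routes or incomplete export.
5. Report values near or above one as showing that a cytoplasmic mechanism suffices, without converting R into a percentage degraded.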